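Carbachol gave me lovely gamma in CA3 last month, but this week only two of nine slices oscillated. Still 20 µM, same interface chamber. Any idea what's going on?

My best bet is slice health or oxygenation, since gamma fails well before evoked responses do. I'd check these in order:

1. Chamber conditions may have drifted. Measure flow and temperature at the slice, aiming for last month's flow and 32 to 34 °C. Check the carbogen supply, humidifier water and fluid level, because even slight flooding can suppress gamma.
2. The slices may have changed. Look for a difference in animal age, blade, cutting angle or dorsoventral level. Cut 400 µm horizontal slices and allow at least an hour of recovery in fresh ACSF with 3 to 3.5 mM potassium.
3. The carbachol may be wrong, especially if the stock is new. It is fairly stable, but the powder absorbs water and dilution errors happen, so remake it.

Next time, use fresh solutions, record near the CA3 pyramidal layer and allow 30 to 45 minutes for gamma to build. If a slice stays silent, move the electrode, then try 100 to 200 nM kainate on a sister slice. Good kainate gamma points to the carbachol, while failure of both points to the tissue or chamber.

If both fail, split one animal's slices between your rig and a colleague's working one. That separates chamber from preparation in an afternoon.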